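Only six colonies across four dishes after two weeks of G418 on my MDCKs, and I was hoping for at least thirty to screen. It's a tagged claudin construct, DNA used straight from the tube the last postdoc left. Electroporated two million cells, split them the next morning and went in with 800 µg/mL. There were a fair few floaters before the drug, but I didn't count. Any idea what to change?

My first suspect is the inherited DNA, since a wrong concentration, degradation or endotoxin would all cut your yield. Run it uncut and digested against a known amount, and sequence it. Then make an endotoxin-free prep and linearise it in the backbone, which favours intact integrations.

Next is death from the pulse, given the floaters. Electroporate the old prep, the new prep and a trusted GFP plasmid side by side, and check viability and expression next day. If only the old prep fails, it was the DNA. If all three kill well over half the cells, lower the voltage and use subconfluent cultures. Good survival with little GFP calls for a stronger pulse.

Selection may also have started too early. Wait 48 hours, and use the lowest dose that clears untransfected cells in 10 to 14 days, although 800 µg/mL is reasonable for MDCK.

For the repeat, do three cuvettes of four million cells with 10 to 20 µg each. Even your present rate would then give about 36 colonies.

If an empty vector gives plenty of colonies and the claudin still doesn't, suspect toxicity and use a weaker or inducible promoter. If both stay poor, move to piggyBac. Do pick your six meanwhile, and judge them at confluence, when the tag should outline the junctions.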